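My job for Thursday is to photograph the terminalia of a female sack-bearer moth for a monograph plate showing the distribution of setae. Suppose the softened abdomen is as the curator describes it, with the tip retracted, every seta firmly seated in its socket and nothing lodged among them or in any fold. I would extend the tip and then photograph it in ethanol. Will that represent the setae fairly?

What matters here is that every seta is anchored and nothing lies among them. Photographs taken after extension mislead when there is loose material to lose, as in Micrallo minutus, where a packed pouch sheds most of its setae as the last segment is drawn out. This female would have nothing of that sort to shed, whether through extension, handling or movement of the ethanol. Her setae will simply travel with the cuticle that bears them. I will extend the tip and photograph it in the ordinary way.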